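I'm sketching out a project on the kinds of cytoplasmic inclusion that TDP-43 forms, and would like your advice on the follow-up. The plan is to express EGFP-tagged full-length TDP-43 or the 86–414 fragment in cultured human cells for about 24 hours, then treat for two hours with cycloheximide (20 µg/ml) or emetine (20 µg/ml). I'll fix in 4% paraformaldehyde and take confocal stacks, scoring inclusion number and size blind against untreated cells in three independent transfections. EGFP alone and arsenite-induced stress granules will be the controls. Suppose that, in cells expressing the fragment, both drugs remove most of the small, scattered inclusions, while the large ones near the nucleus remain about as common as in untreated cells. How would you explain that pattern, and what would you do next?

I'd read that as two kinds of inclusion. The small ones are probably dynamic stress granules or closely related RNA-containing bodies, and the large perinuclear ones are probably stable, aggresome-like deposits. I would next test those identities with markers and live imaging.

Both drugs stall elongating ribosomes and trap mRNA in polysomes. Stress granules continually exchange material with the pool of untranslated mRNA, so they dissolve when that supply is cut off, as your arsenite control should show. The 86–414 fragment has a disrupted nuclear localisation signal but keeps both RNA-recognition motifs and the low-complexity tail, making it well suited to joining such granules. A compacted deposit of misfolded protein has no comparable need for free mRNA and would persist.

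Could the small inclusions simply vanish because the protein turns over while synthesis is blocked? That would require a large share to be degraded within two hours. Taking a rough half-life of several hours to a day, you would lose something like 5–30% of an overexpressed protein that has been accumulating for 24 hours. That might dim the puncta somewhat, but it is a poor explanation for losing most of them, especially as expression already varies far more than that between transfected cells. Dispersal is much the better reading.

For the follow-up, I'd stain for G3BP1 and TIA-1 and detect poly(A) RNA by in situ hybridisation, expecting these mainly in the small bodies. For the large ones, I'd look for ubiquitin, p62, phosphorylated TDP-43, a vimentin cage and proximity to the centrosome. Puromycin is a useful contrast because it also blocks translation but releases mRNA from polysomes, so it should preserve or promote the small granules. Finally, photobleaching should show faster recovery in the small bodies, and time-lapse imaging would reveal whether they mature into the large deposits or the two arise independently.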